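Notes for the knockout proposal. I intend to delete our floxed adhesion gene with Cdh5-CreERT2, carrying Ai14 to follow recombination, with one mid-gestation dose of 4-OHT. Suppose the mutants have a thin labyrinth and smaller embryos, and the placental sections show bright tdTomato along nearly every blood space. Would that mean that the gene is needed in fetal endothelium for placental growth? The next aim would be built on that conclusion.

This driver acts in placental trophoblast as well as endothelium. Pulsed at E10.5 and read at E12.5, it labels invasive trophoblast, sinusoidal giant cells and SynT-I. So red around nearly every space could include the maternal side, and my thin labyrinth could reflect gene loss in trophoblast.

I need cell identities on my own schedule first. I'll stain pulsed Cre-positive and Cre-negative placentas for tdTomato, MCT1 (1:200) and Endomucin (goat, 1:200). Cre-dependent red in MCT1-positive cells lacking Endomucin would show trophoblast labeling, while red in the negatives would be background or leak. MCT4 alone would mislead me, as SynT-II stays unlabeled. For vessel measurements, I'll take outlines from Endomucin and score tdTomato inside them.

Then there is the gene itself. Recombining Ai14 doesn't prove that my allele has recombined in the same cell, so I need to look directly for loss of the floxed exon or its product in identified trophoblast.

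I'll describe the supposed result as a placental phenotype, and schedule the trophoblast deletion assay before any aim that attributes it to endothelium.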